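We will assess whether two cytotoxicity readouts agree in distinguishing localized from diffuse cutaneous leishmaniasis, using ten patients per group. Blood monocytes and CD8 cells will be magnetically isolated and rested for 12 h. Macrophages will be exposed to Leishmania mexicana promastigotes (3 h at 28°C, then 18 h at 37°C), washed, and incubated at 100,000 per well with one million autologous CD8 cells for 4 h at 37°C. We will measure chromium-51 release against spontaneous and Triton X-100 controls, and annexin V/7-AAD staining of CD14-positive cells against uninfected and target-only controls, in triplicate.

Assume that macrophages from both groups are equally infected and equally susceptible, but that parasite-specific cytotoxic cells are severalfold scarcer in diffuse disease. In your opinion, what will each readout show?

Magnetic selection, cooling and infection can all affect the targets. Anti-CD14 beads could hinder later staining, but more than a day of culture allows receptor turnover, and three hours at 28°C is mild and followed by recovery. Dying macrophages can also lose CD14, so a tight gate would undercount deaths. Erasing the group difference would require losing most killed cells, which is unlikely within four hours.

Infection and detachment can raise annexin binding without CD8 killing, while chromium loading adds stress and spontaneous leakage. With equally infected, equally susceptible macrophages, these backgrounds should be similar between groups, and infected target-only wells allow subtraction.

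Effector excess could conceal a difference if killing saturated. However, if roughly 1% of blood CD8 cells were parasite-specific, the 10:1 ratio would supply only one relevant effector per ten targets. Killing should therefore track their frequency, although signals may be modest.

Both readouts should show more infection-specific killing in localized disease, with diffuse disease low or near background. Annexin V/7-AAD will probably give higher percentages, because it includes early apoptosis before membranes release chromium. The assays should agree in direction without matching numerically.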